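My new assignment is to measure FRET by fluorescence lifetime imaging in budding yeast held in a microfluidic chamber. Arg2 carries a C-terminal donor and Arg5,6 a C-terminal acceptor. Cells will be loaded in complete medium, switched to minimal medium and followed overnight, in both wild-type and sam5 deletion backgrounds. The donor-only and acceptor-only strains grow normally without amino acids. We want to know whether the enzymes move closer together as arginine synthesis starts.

A lifetime shift will only describe a working pathway if the cells carrying both fluorophores can make arginine. My controls do not establish that. C-terminal tags on Arg2 and Arg5,6 can be harmless alone and cause auxotrophy in combination, so I could spend the night imaging starvation.

Does processing protect me? The acceptor should stay with the reductase, while Arg2 binds the kinase. Yet this pair can fail anyway, so the map of known contacts gives me no assurance. Each tag may weaken a larger assembly. That mechanism is inferred, and the evidence is limited to plate growth in one strain background, so my fluorophores and linkers need their own test.

The mutant is a further concern. Losing SAM5 can abolish this auxotrophy, so I might compare starving wild-type cells with growing mutants and call the difference regulation. Moving the donor to Arg7 is no automatic fix, because tagged Arg7 with Arg5,6 can fail in that mutant.

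Before booking the microscope, I will do the following.

1. I will collect untagged, donor-only, acceptor-only and double-tagged strains in both backgrounds, including independent double-tagged isolates.
2. I will wash the cells and spot tenfold dilutions from about OD 0.5 onto rich medium, minimal medium, and minimal medium containing 1 mM arginine.
3. I will look for failure confined to the doubles on minimal medium. Arginine rescue would place the defect in this pathway. If only a full amino acid mixture rescues, I will omit each in turn and confirm that the required ones suffice together.
4. I will count doublings in liquid minimal medium as log2(final OD / starting OD), then redilute. One or two divisions might come from stores alone.
5. If the pair fails, I will move or replace a tag and retest in both backgrounds, since FRET needs both labels in one cell.

Perfusing arginine would keep cells dividing, but it would repress and inhibit the process I am meant to observe. Until the wild-type double passes, I will treat it as an auxotroph.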